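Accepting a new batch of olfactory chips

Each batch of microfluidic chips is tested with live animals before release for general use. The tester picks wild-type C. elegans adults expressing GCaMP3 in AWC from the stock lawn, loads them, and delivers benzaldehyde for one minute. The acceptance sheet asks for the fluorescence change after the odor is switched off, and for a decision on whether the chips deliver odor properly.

In adults straight from food, AWC's removal response can be effectively absent, so expect mean ΔF/F₀ near zero even in a perfect chip.

1. Hold worms on food-free agar first, because the usual response requires food deprivation.
2. Pilot 0, 15, 30, 60 and 120 minutes with separate animals in a trusted chip. The necessary interval is unknown, and labs' results are mixed, so confirm the effect here.
3. Use the shortest reliable interval, counting chip time, so batches are comparable.
4. Judge chips using starved worms against buffer-only switches, since noise also produces peaks.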